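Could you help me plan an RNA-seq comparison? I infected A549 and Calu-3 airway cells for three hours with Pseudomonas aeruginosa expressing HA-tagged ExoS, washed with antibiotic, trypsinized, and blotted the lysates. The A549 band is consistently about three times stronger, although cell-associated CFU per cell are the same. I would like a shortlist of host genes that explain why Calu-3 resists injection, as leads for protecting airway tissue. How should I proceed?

A shortlist drawn up now could be a list of genes for bacterial uptake, mislabeled as genes for injection. Trypsin removes exposed ExoS, but it spares any that is held in or secreted by internalized bacteria. Although Pseudomonas is mainly extracellular, one line can engulf several times more than another, enough to account for your whole difference. Your matching CFU cannot exclude this, because they add surface and internal bacteria together.

Establish the phenotype before you sequence.

1. Infect chamber slides alongside a fresh blot, with the same medium, dose, and three-hour duration. Include an earlier time, before the cells round up.
2. Apply an antibody against the bacterial surface to unpermeabilized cells. Then fix, permeabilize, and stain all bacteria in a second color. Those with only the second color are inside. Stain HA and actin too.
3. Count inside and outside bacteria separately in about 150 cells per condition, across independent experiments. Look for HA concentrated around internal bacteria, which suggests secretion from within.
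4. Calculate A549-to-Calu-3 ratios for the band, internal bacteria per cell, and external bacteria per cell. This is the deciding comparison. If the internal ratio is also near three, suspect uptake. Dividing the band by external counts will not remove that contribution.
5. Repeat the blot and counts for every strain or treatment you use, since ExoS itself alters uptake. Plot signal against uptake, and see whether conditions that equalize uptake equalize the bands.
6. Blot for the RalA mobility shift. If A549 has more ExoS without more modification, its band may overstate what reaches host targets.

If uptake is similar or negligible, sequence with injection as your working hypothesis. If the band follows uptake, describe the phenotype as greater cell-associated ExoS accompanying greater internalization, and build the shortlist around that. Support for this link is limited and correlative, so your own plot must guide you. It will not supply a correction factor, show how much ExoS remains inside bacteria, or exclude an additional injection difference.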